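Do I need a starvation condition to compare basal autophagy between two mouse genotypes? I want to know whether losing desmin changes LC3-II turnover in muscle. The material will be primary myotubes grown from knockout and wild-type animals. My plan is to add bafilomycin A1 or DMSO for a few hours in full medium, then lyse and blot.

No, your design fits your question.

Withholding food comes up when colchicine is injected into living mice. At 0.4 mg/kg/day it usually increases muscle LC3-II in fed animals, but not every lab finds this, so people should verify it in their own wild types. Fasted groups are for when that verification fails or induced flux is the goal. A larger dose is no alternative, because 0.6 mg/kg can be fatal.

You are treating cultured myotubes with bafilomycin A1, which raises LC3-II in full medium. The concern about fed animals doesn't apply, and starving the cells would turn your basal measurement into an induced one.

Give each genotype matched bafilomycin and DMSO wells, using the same exposure time and stage of differentiation. Normalize LC3-II to a loading control, and subtract the DMSO value from the bafilomycin value for each culture. Repeat with independent cell preparations and compare those differences between genotypes. Keep the cells in full medium and go ahead.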